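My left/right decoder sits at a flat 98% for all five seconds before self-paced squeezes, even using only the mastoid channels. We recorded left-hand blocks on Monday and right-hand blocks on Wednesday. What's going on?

Your decoder is almost certainly telling Monday from Wednesday. Hand is completely confounded with session, and cap position, impedances and background noise all change between days. Real hand information should grow towards the squeeze and be strongest around C3 and C4. A flat 98% from the mastoids is what a recording difference looks like.

The quickest check is to run the trained decoder on rest periods from each day, ideally from before the task began. If it labels Monday's rest as left and Wednesday's as right, you have your answer. Compare the power spectra too, particularly at mains frequency. If it only works during the task, sustained posture or neck tension could be responsible, since the mastoids pick up muscle activity well.

No reanalysis can cleanly separate hand from day, so I would record again:

1. Test both hands in one session. Use short blocks of about 10 squeezes in randomised, balanced order, aiming for at least 100 per hand, with 8 to 10 seconds between squeezes to keep your window clear.
2. Keep the setup symmetrical, with a grip device in each hand throughout, both forearms supported and the eyes on a central cross.
3. Record EMG from both forearms to mark true onset and catch early tensing.
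4. Cross-validate by holding out whole blocks, because neighbouring trials share drift. Fit scaling and spatial filters on training data only, and use causal filters so that movement activity cannot smear backwards.
5. Repeat the mastoid control, which should now be near chance. Expect more modest accuracy from motor channels, rising over the last second or two.

If your question is when people choose a hand, let them choose on every trial, since in blocks they already know.

If you cannot record again, baseline each trial and examine C3 versus C4 mu and beta suppression within each day. That is useful pilot data, but don't report the 98% as hand decoding.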